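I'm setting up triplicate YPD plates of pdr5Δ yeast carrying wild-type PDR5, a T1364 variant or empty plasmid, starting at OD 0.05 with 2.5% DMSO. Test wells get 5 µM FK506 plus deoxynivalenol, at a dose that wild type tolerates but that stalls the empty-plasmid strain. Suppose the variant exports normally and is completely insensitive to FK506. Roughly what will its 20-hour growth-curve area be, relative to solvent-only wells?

Let's start with what the pump is doing. The empty-plasmid strain stalls at this deoxynivalenol dose and wild type doesn't, so growth depends on Pdr5 keeping the toxin out. FK506 should inhibit wild-type Pdr5 and push that strain toward the empty-plasmid curve. Your variant, by assumption, keeps exporting at the normal rate, so it should behave like wild type given deoxynivalenol alone.

The one thing I'd wonder about is whether FK506 slows the cells by itself, because that would shrink the area even with a fully working pump and look like blocked export. It does have another target in yeast, since it binds FKBP12 and inhibits calcineurin. But calcineurin is dispensable for ordinary growth in YPD. It becomes important under stresses such as high salt, alkaline pH or cell wall damage, and you aren't imposing those. Deoxynivalenol acts on the ribosome, and the variant is pumping it out anyway. FK506 can also impair amino acid uptake in some auxotrophic strains, but that is mainly a concern at higher doses or when those nutrients are scarce. Your 5 µM is about 4 µg/mL in rich medium, so I wouldn't expect any appreciable direct inhibition.

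The 2.5% DMSO may slow growth a little, but it's in the solvent-only wells too, so it drops out of the ratio. Starting from OD 0.05, both sets of wells should grow through exponential phase and level off within about 20 hours, with similar timing. The area is sensitive to delays, so any slight drag that this toxin dose has on wild type will show up in the variant as well, but you've chosen a dose that is tolerated.

I'd expect the variant's area to be close to that of its solvent-only wells, roughly 90–100%.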